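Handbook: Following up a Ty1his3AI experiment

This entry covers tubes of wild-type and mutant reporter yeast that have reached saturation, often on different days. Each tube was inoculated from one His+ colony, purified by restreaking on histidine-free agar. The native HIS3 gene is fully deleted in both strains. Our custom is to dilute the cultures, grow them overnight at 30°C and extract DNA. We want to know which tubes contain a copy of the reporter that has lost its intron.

Use the customary overnight growth. Saturation and regrowth cause trouble when the measurement is the fraction of His+ cells in a mixed population. That fraction falls during regrowth, and early stationary harvests can depress apparent rates roughly sixfold, so rate assays are plated directly from exponential cultures after matched doublings. Here each tube is a purified clone. Essentially all its cells inherit the same marker, and the question is only whether that marker is present.

1. Dilute each culture about 1:100 into 5 mL of YPD. Fresh growth supplies plenty of cells for extraction.
2. Shake overnight at 30°C, allowing saturation. This temperature suppresses new Ty1 events, and existing insertions are inherited through the extra divisions.
3. Give slow strains longer if their cultures look thin. Doublings need not match, because no frequency will be calculated from these tubes.
4. Freeze a portion in 15% glycerol. This lets you return to the same clone later.
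5. Extract genomic DNA from the remainder and bring the samples to similar concentrations. Comparable input makes a failed reaction easier to recognize.
6. Run PCR with HIS3 primers flanking the artificial intron. Include the unselected parent, a known spliced control and a water blank, which identify the two products and reveal contamination.
7. Separate the products on an agarose gel. The shorter band indicates an intron-free copy. The longer band may appear alongside it, because the original reporter is usually still present.
8. Score each clone as positive, negative or failed, and repeat any reaction with no band. An empty lane cannot establish that the spliced copy is absent.

Record the outcome as a genotype for each clone. No correction for growth phase or regrowth is needed.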